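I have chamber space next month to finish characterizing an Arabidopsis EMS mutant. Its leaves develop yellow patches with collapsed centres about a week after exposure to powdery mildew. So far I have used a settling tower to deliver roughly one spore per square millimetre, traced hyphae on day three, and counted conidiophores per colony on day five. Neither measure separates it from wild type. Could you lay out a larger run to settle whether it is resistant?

Spend the space on a higher dose and a later count. The fungus depends on living cells, and your measurements end before the patches form. Spore density can also govern how soon and how widely tissue dies. Adding plants to the present design could simply give you a more precise false negative.

1. Grow both genotypes to about three weeks old. Divide them into heavy, sparse and uninoculated groups.
2. Inoculate the heavy group at about 100 conidia/mm², with both genotypes in the tower together. Count spores on agar-coated coverslips set between the pots to confirm delivery.
3. Photograph leaves daily and measure their green, yellow and brown fractions. Check that uninoculated mutants remain free of lesions.
4. Harvest the heavy group on day seven. This assumes lesions begin around day four, so if a pilot shows otherwise, harvest about three days after onset.
5. Take a leaf from at least ten separate plants per genotype and stain with trypan blue.
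6. Count mature conidiophores in five randomly placed fields per leaf, each about 0.16 mm². Keep fields that land on dead tissue or contain no fungus, since skipping them could erase the effect.
7. Divide each total by the area examined, because individual colonies will be indistinguishable. Analyse one value per plant.
8. Give the sparse group about 1 conidium/mm². Follow hyphal length through day four and count conidiophores per colony on day five.
9. Repeat with an independent inoculation.

Fewer conidiophores/mm² on day seven, despite normal early growth, would point to resistance that acts late. It would not establish necrosis as the cause. Trust a negative only if lesions were present well before harvest.

The evidence for these settings is narrow, and density's contribution apart from timing is uncertain. To separate them, score 1, 20 and 100 conidia/mm² by area on both days five and seven, comparing genotypes within each combination.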